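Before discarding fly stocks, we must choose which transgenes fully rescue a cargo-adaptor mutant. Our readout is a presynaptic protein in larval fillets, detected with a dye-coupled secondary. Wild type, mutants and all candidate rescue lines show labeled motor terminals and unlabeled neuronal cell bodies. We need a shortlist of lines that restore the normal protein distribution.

1. Keep every stock for now. Wild-type cell bodies are blank, so failed rescue there would look normal.
2. Restain using biotinylated secondary, avidin-biotin-peroxidase and fluorescent tyramide to reveal sparse protein. Success varies by target, so pilot on wild type, stopping before signal plateaus.
3. Develop all lines identically, including target-deficient and no-primary controls, because background increases too.
4. If mutant cell bodies now differ, shortlist lines that restore the wild-type appearance. Avoid calculating percent rescue from this nonlinear signal.
5. Check terminals separately with the original, roughly linear stain.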